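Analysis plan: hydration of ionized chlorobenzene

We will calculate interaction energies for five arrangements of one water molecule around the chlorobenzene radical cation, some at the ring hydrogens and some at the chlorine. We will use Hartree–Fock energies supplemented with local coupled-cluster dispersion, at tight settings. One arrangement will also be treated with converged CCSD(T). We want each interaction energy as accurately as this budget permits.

Each HFLD total will be the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energy plus dispersion from quasi-restricted orbitals (QROs). Only dispersion requires a restricted determinant, and reusing it for the reference energy increases the average error for these complexes.

We will inspect ⟨S²⟩ for the cation and every complex, adding restricted open-shell and QRO totals where contamination is strong, since limited evidence suggests UHF can then be worst. Regardless, we will compare all three references with CCSD(T). We will retain UHF if it is accurate enough, unless a restricted reference is clearly closer.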